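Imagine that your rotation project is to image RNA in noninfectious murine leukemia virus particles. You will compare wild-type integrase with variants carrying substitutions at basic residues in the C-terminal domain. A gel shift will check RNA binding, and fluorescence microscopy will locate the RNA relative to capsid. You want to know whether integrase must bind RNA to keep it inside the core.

Before you book the microscope, ask what else binds that domain. In HIV-1 integrase, RNA-binding mutations in the isolated C-terminal domain cost about as much INI1 binding as TAR binding. Checking a convenient partner can miss this. W235E binds LEDGF well and INI1 hardly at all.

Your integrase has its own partners, and your substitutions might or might not disturb them. Its C-terminal region binds BET proteins such as BRD4, so start there. Pull down equal amounts of full-length mutant and wild type, in triplicate and below saturation. Include a variant known to bind and one known to fail, as an HIV researcher would use W235F and W235E for INI1. If a partner is normally present in particles, blot for it there too.

Now you can interpret the pictures. Misplaced RNA in a mutant that loses both kinds of binding tells you only that the region matters. So spend your first weeks on pull-downs, and give imaging priority to any variant that loses RNA while keeping its partners.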